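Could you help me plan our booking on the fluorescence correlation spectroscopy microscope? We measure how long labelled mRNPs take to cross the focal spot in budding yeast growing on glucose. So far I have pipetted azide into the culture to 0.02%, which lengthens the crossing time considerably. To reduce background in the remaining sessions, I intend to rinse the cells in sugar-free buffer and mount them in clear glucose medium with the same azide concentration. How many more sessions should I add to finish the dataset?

Your new sessions would start a different dataset. Although a rinse sounds like extra stress, it weakens the response to azide. Diffusion may fall by only a third, where direct dosing takes off nearer two thirds. The difference arises in the cells, so correlation spectroscopy is as exposed to it as tracking is.

Use your next booking to compare the preparations. Grow one culture in the clear medium and divide it. Dose one portion directly. Wash another five times without sugar, then return it to glucose with 0.02% azide. Give each a matching azide-free control, hold medium pH constant, and record after 30 minutes. With a fixed focal spot and ordinary diffusion, the fractional slowing is 1 − τ(control)/τ(azide), where τ is the crossing time.

Also measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell size. Direct dosing acidifies the cytosol more, which is a plausible but unproven cause of the gap. The gap's size may differ for your mRNP. Then adopt one preparation throughout, and count only sessions that used it.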